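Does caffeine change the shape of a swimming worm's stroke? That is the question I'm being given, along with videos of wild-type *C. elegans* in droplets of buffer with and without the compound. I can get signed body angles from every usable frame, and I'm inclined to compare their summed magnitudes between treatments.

An unchanged sum wouldn't settle this. Hungry adults crawling forward through a gradual oxygen decline undulate less and show more turning, with little change overall. That masking isn't established for swimming, so I'll check directly.

I'll fit one set of principal components to the pooled postures, rebuild the mean-subtracted angles from the first two, and restore the means. That's undulation, and the remainder is turning. For each of these and the original posture, I'll sum absolute angles, average over forward swimming per animal, and compare treatments on all three.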